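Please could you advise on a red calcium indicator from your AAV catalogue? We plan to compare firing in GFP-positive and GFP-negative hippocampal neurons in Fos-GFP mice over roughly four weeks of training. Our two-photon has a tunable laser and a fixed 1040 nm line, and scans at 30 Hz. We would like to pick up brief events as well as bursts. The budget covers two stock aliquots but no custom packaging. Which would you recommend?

I'd recommend jRGECO1a under the synapsin promoter, ideally AAV1.Syn.NES-jRGECO1a, with AAV9 as a good substitute. It is among the most sensitive widely stocked red indicators for brief events and excites well at 1040 nm. I can't confirm current stock, so check availability and titre, and request both aliquots from one lot.

The main alternative is jRCaMP1a, which is slower but preferable if you add blue light optogenetics, because jRGECO1a photoswitches under blue light.

For your experiment, I would proceed as follows:

1. Pilot the first aliquot in two or three mice, injecting about 200 to 300 nL per site at roughly 2 to 5 × 10¹² genome copies per mL.
2. Allow three to four weeks for expression, and follow the pilot through the full training period, watching for filled nuclei and bright, unresponsive puncta.
3. Record calcium at 1040 nm and 30 Hz, and collect GFP separately at about 920 nm, at a consistent time after each session.
4. Include a GFP-negative mouse, because jRGECO1a can produce some green fluorescence that could be mistaken for Fos-GFP.

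Expect to detect bursts well but miss many isolated spikes. In CA1, the undercount may be worse in GFP-positive pyramidal cells, which give smaller calcium transients per spike, at least in slices. Similar calcium event rates could therefore hide higher firing in those cells. If firing is your central claim, add juxtacellular recordings during imaging from some cells in each group to check the jRGECO1a signal per spike.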